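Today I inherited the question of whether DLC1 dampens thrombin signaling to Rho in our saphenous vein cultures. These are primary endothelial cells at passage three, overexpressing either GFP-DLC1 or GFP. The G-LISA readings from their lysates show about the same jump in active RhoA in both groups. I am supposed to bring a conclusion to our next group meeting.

These are whole-cell readings from primary endothelium, where DLC1 can block basal Rho activation yet spare the total. G-LISA probably hides that, though I need to check directly.

I'll express dT-2xrGBD, which relocates to endogenous active Rho, and film the bottom membrane by total internal reflection fluorescence (TIRF) microscopy. For each cell, I'll divide background-corrected intensity 2 minutes after thrombin by its prestimulus mean. If GFP and catalytically dead DLC1 controls rise while wild type stays level, that supports local inhibition, whatever the plate says.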